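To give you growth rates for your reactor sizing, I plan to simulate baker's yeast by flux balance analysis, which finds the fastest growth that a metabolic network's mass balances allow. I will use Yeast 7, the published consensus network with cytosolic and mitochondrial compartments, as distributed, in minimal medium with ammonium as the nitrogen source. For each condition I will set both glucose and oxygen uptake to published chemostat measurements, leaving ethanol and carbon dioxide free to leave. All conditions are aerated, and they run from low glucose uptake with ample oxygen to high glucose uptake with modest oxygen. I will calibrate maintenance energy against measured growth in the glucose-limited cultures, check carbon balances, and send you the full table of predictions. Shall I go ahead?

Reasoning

Fixing oxygen uptake limits more than respiration, because yeast also needs oxygen to make sterols and unsaturated fatty acids. That would matter in an anaerobic simulation, but your cultures are all aerated and the biosynthetic demand is small. Maximising growth also tends to miss overflow to ethanol, yet setting both measured uptakes should force surplus glucose into fermentation, provided the network accounts for ATP properly.

That condition brings me to the compartments. Mitochondrial transport reactions move metabolites, but many also carry protons. If a metabolite can leave with a proton and return without one, the pair acts as a free proton pump. ATP synthase can then make ATP without the corresponding respiration. Mass balances do not forbid this, since they contain no thermodynamics beyond the assigned reaction directions, and an optimiser will exploit any such route. I would not assume that Yeast 7 as distributed excludes them all.

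The consequence would be greatest at high glucose and modest oxygen. Fermentation yields two ATP per glucose, against roughly sixteen from respiration in yeast, so real cells must send most of that sugar to ethanol. With spurious ATP, the model could divert too much into biomass, overstating growth and understating ethanol. Your carbon balance would still close. Maintenance calibration could conceal the error as well, because that parameter absorbs any energy surplus in the fitted cultures without necessarily correcting the fermentative ones.

Please go ahead only after a short test of the energy accounting. I am unsure whether your file contains such a loop, but confident that your present checks could miss it. With maintenance set to zero, maximise ATP hydrolysis, which should give nothing with all uptakes closed and about two ATP per glucose without oxygen. If either is clearly exceeded, constrain the responsible transport reactions and recalibrate. Then compare predicted growth and ethanol with measurements at the most fermentative condition, kept out of the fit, before I size anything from the table.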